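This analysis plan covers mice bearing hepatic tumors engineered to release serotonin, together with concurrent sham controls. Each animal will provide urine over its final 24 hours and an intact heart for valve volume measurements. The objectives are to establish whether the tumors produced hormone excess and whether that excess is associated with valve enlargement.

The primary endpoint will be ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], using unconjugated serotonin and creatinine from the same urine specimen. We will compare groups by Welch's t-test and plot individual values against tricuspid and pulmonary volumes, marking group membership.

Urinary 5-HIAA will be secondary because, despite its clinical standing, it may show little change in affected mice. A null result for it will not count as model failure. As the evidence is limited and conflicting across laboratories, the analyst must first verify both markers in pilot animals.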